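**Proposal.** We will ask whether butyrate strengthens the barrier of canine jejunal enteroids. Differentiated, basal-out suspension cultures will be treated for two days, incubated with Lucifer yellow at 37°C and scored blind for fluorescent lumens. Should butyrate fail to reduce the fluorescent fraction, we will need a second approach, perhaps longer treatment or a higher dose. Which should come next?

**Review.** Both options still equate abundance with rapid arrival, although things also become abundant by lingering. Neuroscientists counting side-by-side sister astrocytes can greatly overestimate recent division, because pairs in older cortex part slowly and some probably never do.

Dye may linger behind tight junctions just as those pairs do in tissue. Human jejunal enteroids in this configuration can accumulate Lucifer yellow while intact, probably through BCRP on the luminal membrane. If canine ones do too, a better seal could raise your fluorescent fraction, and you would abandon a useful treatment. Evidence from different labs conflicts even for human cultures, so this needs a pilot in yours.

Before changing the dose, test whether bright lumens are actually sealed. Load with 100 µM dye for about 30 minutes at 37°C, watch some 40 enteroids for 90 minutes in calcium-containing medium, and add EDTA in excess of divalent cations. A steady signal that collapses within 30 minutes of EDTA would indicate trapping. In that case, make your endpoint the fraction of the starting lumen-to-bath ratio retained before EDTA.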